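Yeast grown on oleate, I read today, can make two transporters seem unable to carry ATP into the organelles called peroxisomes. A product of that fatty acid probably competes for them. A related transporter still works, so the positive control looks fine. My general note is that sharing limited capacity can hide one activity while a sturdier one survives.

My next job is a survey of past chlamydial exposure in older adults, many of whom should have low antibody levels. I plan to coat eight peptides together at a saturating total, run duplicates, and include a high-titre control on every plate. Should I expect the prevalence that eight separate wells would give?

Here too, capacity is shared, so faint activities could drop out. The well surface corresponds to the transporter, the seven other peptides to the competitor, and my high-titre serum to the reassuring control. I could underestimate exposure while every plate passes.

Pools typically read below a serum's best peptide despite excess antigen, probably through loss of two-armed binding, and moderate peptides fare worst. Unlike oleate, my competitors are useful, so I can't simply omit them all. I'll pool the strong ones first. Since labs disagree about small mixtures, I'll compare that pool with separate wells on the same sera, including weak reactors, using its own negative-serum cutoff. If too many positives vanish, the survey stays in separate wells.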